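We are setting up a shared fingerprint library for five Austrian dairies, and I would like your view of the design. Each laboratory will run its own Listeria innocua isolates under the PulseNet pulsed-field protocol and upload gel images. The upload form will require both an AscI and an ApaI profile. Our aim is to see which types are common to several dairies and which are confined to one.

Make the ApaI field optional. Some abundant dairy types that recur for years yield only an AscI profile, and your form would shut them out. The failure is likely strain-specific. Have each laboratory list failures by AscI type and run, then digest fresh, well-washed plugs with each enzyme beside a shared control that ApaI cuts. Where only the suspect isolates fail ApaI again, start by accepting them as "ApaI non-typeable" and comparing dairies by AscI. Different sequence types share that failure, so never match two dairies on the label alone.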